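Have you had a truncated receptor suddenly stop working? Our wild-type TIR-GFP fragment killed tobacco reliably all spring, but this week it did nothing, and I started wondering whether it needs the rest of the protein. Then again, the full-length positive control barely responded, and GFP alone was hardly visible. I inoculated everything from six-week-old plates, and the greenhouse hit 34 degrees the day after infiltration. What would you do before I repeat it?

My bet is poor expression from tired Agrobacterium, made worse by the heat. Your fragment worked all spring and both controls failed with it, so nothing here suggests it needs the rest of the protein.

Six-week-old plates give unreliable cultures, so restreak from glycerol stocks with full selection, or retransform if you have none. Grow fresh overnights, resuspend at OD600 0.5 in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 micromolar acetosyringone, and leave for two to three hours. Include p19 if you normally do.

The heat alone could also have done it. T-DNA transfer falls sharply above about 28 degrees, and many TIR receptor responses are suppressed there too. Use well-watered, four- to five-week-old plants that missed the hot spell, and hold them at 22 to 24 degrees, especially for the first two days. Lights in an air-conditioned room will do.

Before the full repeat, infiltrate GFP, the full-length control and your fragment on three plants, with old and fresh cultures side by side. Check GFP at two to three days and death through day five. If only fresh cultures work, blame the plates, and if both work, blame the heat. If neither does, remake the buffer and borrow a working strain. Only if the controls recover without the fragment would I sequence its plasmid and blot for GFP.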